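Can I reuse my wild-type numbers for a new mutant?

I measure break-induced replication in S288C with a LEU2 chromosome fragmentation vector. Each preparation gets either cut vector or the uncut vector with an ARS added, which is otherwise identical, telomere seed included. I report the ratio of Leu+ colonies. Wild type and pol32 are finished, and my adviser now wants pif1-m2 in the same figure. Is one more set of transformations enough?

Best answer: No, because you should change the control. A circle carrying a telomere seed can yield no pif1-m2 transformants despite needing no repair, leaving your ratio undefined, or inflated if a few appear. Evidence is limited to one vector, so pilot yours beside a seed-free LEU2 CEN/ARS plasmid.

Transform portions of each preparation with equal amounts of cut vector or seed-free plasmid. Divide cut-vector colonies by seed-free colonies, correcting both for the fraction plated. Repeat wild type and pol32 this way too, since changing the control shifts the ratios and makes your earlier values incomparable.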